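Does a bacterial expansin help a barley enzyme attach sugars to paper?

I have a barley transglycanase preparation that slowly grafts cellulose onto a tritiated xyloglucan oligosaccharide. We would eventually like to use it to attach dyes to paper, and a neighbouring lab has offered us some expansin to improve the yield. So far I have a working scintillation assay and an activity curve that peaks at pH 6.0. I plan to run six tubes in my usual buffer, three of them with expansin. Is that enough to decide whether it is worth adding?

Best answer: Those six tubes could miss a useful effect, because expansin enhancement can vanish at an enzyme's optimum. Make the comparison at several pH values.

With hetero-trans-β-glucanase (HTG), the expansin EXLX1 helps most around pH 4.5, moderately at 6–6.8 and negligibly at the optimum of 5.5. The evidence covers only that unpurified pair in vitro, so your proteins need their own scan.

1. Pick values on both sides of your peak that still give measurable activity, perhaps 4.5, 5.2, 6.0 and 6.8, and include your intended working pH. Check larger mock mixtures with an electrode, since protein storage buffers shift pH.
2. At every value, prepare at least three tubes with expansin and three without. Do this for both untreated and 6 M NaOH-pretreated paper, and add inactivated-enzyme blanks.
3. Starting from the HTG recipe, wet 20 mg of paper with 20 µL containing 0.4 µg expansin or matched buffer. Add 10 µL containing enzyme, 1 kBq acceptor, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA).
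4. Incubate at 22°C. Use a pilot lasting up to 24 hours to find a dose and time that keep incorporation linear at every pH.
5. Stop with formic acid. Wash in 6 M NaOH for 12 hours at 20°C and one hour at 100°C, using alkali-resistant vessels and face protection. Rinse overnight in running water, dry and count.
6. Subtract the blanks. For each pH, calculate both the ratio and the difference of rates with and without expansin. A large ratio on a tiny baseline may mean very little extra product.

Where you see a response, check that it grows across 0, 0.4 and 0.8 µg expansin, survives excess BSA and disappears with soluble xyloglucan as the donor. Expansin alone should yield nothing.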